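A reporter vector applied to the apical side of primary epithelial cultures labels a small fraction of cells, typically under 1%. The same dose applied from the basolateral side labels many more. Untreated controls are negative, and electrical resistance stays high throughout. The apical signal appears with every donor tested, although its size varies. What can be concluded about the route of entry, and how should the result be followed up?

You can conclude that transduction is much more efficient from the basolateral side, but not that the apical signal represents entry through the apical membrane. I'd first check whether the positives belong to the monolayer at all. Primary cultures can carry unpolarised cells on top of a sealed sheet, where they meet the dose first and may expose normally basolateral receptors. Vector may also reach basolateral surfaces at rare openings, such as sites of cell extrusion, division or damage at the insert edge. Resistance can miss both. The other possibility is true apical entry, either into a rare permissive cell type or inefficiently into any cell. Seeing it in every donor fits all three.

Fix intact inserts, stain for ZO-1, nuclei and the main cell types, and take confocal stacks at steps of 1 µm or less across both centre and rim. Inspect each positive in XZ and YZ, since projections hide height. Count cells sharing their neighbours' junctional belt separately from those above it. Overlying positives may have been transduced within the sheet and then expelled, so before dismissing them, check earlier time points, apical washes and overlying cell numbers on untreated inserts.

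Clusters at edges or defects, or labelled basal cells with no luminal surface, suggest leakage. Isolated cells within the sheet with a shared identity suggest a permissive subset. Include a fixable fluorescent dextran during exposure on some inserts and fix those promptly to map the leaks, since openings may heal before the reporter appears.

If positives lie within the sheet and the receptor is known, apply a blocking antibody apically or basolaterally before dosing apically, and confirm that the basolateral block suppresses a basolateral dose. Loss of the apical signal with basolateral blocking supports access to that surface, whereas loss with apical blocking alone is more ambiguous because antibody can follow the same leaks. Include a brief EGTA treatment or a scratch as a positive control for leakage. Use at least three donors with triplicate inserts, compare within each donor, and aim to count 100 or more positives within the sheet per condition.

If there is no suitable blocker, use labelled vector and image its location over the first hour or two, checking that the label hasn't reduced its activity. Until then, describe the result as "low-frequency transduction after apical application", which leaves the route open.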